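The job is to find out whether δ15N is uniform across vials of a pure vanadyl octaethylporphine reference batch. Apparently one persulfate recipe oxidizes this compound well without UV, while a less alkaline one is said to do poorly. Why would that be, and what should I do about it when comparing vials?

The cause isn't settled. Extra base might explain it, but so might a smaller load or a thinner film that exposes more pigment. What I can count on is that 0.05 M K2S2O8 in 0.5 M NaOH converts nearly all this compound's nitrogen without irradiation. For extracts or other pigments, I'd keep the 6 h of UV until split samples agreed in yield and δ15N. Here I'll dry equal, small replicates from each vial under high-purity N2 and digest them together in that reagent, with blanks and no UV.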